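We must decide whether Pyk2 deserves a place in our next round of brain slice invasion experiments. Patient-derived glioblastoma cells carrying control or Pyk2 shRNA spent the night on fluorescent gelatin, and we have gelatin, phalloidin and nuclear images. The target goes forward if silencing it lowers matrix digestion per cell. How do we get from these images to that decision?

Fluorescence disappears wherever gelatin is digested or pulled away, so dark area = digested area + torn area. Pyk2-depleted cells can tear a coating that controls leave intact. The torn term therefore need not cancel between groups, and it could conceal or reverse an inhibition, making you drop a good target.

It follows that tears must be scored before thresholding. In blinded raw images, outline sharp gaps adjoining bright, bunched gelatin, and report them separately. Exclude gaps and folds from background estimation and measurement, then compare degraded area divided by nuclei within the remaining regions.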